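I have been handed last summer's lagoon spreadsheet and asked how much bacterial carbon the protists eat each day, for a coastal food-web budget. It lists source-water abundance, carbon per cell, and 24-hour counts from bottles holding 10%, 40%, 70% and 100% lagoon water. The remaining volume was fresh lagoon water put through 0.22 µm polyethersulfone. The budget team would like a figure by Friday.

The obvious first move is to start each bottle at source abundance N times whole-water fraction D, but that would exaggerate grazing and hence carbon flow. I should expect about a tenth of the prokaryotes in the filtrate, mostly small cells with a different taxonomic mix. I'll use N₀ = N × [D + (1 − D) × 0.12], which roughly doubles my lowest start. Then I'll regress ln(Nₜ/N₀)/t on D and multiply the slope's magnitude by standing bacterial carbon. Passage depends on the membrane and is thinly documented, so I'll also run 0.09 and 0.15 and request filtrate counts.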